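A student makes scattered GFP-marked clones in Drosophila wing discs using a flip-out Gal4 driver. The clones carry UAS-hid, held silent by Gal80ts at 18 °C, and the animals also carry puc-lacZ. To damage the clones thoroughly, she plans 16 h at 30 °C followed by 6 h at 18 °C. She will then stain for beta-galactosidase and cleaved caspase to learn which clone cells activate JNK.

A quick reading of these discs would probably assign JNK activity to survivors alone and wrongly exclude the dying cells.

Question 1. Why might dying cells look negative?

Answer. Prolonged hid expression carries them into advanced apoptosis, where reporter signal is lost, probably through the death process itself. A blank cell may have activated JNK earlier.

Question 2. Would fixing immediately after a 6 h induction solve this?

Answer. No. Caspases would be active, but puc-lacZ needs several more hours to build up. She should follow those 6 h at 30 °C with 6 h at 18 °C, accepting milder ablation to see the reporter in dying and surviving cells alike.

Question 3. How can she confirm the timing for her clones?

Answer. These times are only a starting point with a different driver. She should collect discs at 0, 6, 12 and 24 h of recovery, with similarly treated clones lacking hid. If caspase appears without reporter, she should wait longer. If death is heavy and only survivors stain, she should induce for less time.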